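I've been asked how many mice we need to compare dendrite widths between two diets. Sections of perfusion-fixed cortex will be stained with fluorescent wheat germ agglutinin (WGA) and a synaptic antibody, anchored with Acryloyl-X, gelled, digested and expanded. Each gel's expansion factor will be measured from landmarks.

Unequal swelling is the obvious worry, but measuring every gel covers it. What bothers me is that two differently secured labels share one digestion, where the sturdier can conceal the other's loss. When protease enters leaky bacteria, an anchored control protein can survive, possibly through being less accessible, while soluble internal proteins disappear. My antibody could similarly look fine while WGA outlines vanish, leaving too few measurable dendrites however many mice we use.

WGA can anchor poorly, probably because it offers Acryloyl-X few lysines, so neither initial brightness nor antibody retention can support my estimate. I'll try 10 µg/mL biotinylated WGA, then 15 µg/mL acrylamide-modified streptavidin before gelation, and 1 µM biotin-coupled fluorophore after digestion, each overnight with washes. Reports conflict, so I'll check against direct-label and no-WGA sections, then calculate mouse numbers from the expanded pilot's variation between animals.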